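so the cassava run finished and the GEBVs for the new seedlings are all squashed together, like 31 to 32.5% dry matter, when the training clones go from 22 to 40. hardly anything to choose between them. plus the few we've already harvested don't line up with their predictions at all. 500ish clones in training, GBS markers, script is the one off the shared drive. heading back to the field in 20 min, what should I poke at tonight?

My best bet is that the seedling genotypes aren't lining up with the training markers, or are mostly missing and filled in with the mean. Some shrinkage is normal, but that is very tight. Check in this order:

- Count the shared markers and missing calls per seedling before imputation, and confirm that marker order and counted alleles match. If they're off, call both sets together, filter and reimpute with Beagle.
- Run fivefold cross-validation within the training clones. A correlation with phenotypes around 0.3 to 0.6 points back to the seedlings. If it's near zero, check that the script joins phenotypes to genotypes by clone ID rather than row order.
- Look at the estimated heritability. Dry matter is usually moderately heritable, so near zero suggests mixed-up labels or unmodelled trial and year effects. Correct those and refit.
- Plot both sets on one PCA. If the seedlings sit apart despite clean genotypes, training needs their parents or closer relatives. In that case, also try dropping any fixed population groups or PCs from the script, keeping trial and year, as they can absorb useful signal or extrapolate badly. This doesn't always help, so check by leaving out whole populations and comparing accuracy within each. Random folds can hide the difference.

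If you only have time for one, do the fivefold cross-validation. A few harvested seedlings say little about accuracy, because single-plant dry matter is noisy. Hold off culling on these GEBVs, and use parent averages if you have to choose now.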